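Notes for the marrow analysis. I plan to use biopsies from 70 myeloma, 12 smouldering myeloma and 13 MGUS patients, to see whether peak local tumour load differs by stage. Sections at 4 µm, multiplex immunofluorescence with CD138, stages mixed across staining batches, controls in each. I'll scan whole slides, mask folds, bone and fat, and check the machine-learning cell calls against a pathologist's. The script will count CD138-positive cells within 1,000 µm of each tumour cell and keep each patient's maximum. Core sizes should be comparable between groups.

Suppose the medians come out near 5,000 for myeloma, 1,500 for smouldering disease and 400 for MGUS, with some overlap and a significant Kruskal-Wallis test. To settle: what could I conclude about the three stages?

Let's draw what the script measures: a circle 2 mm across, covering about 3.1 mm², moved from cell to cell until it holds the most CD138-positive cells. For full circles, our medians correspond to roughly 1,600, 480 and 130 cells per mm². The count responds to how many plasma cells occupy the richest patch of marrow.

We might worry that such a large radius creates the result. If there were no clustering at all, and plasma cells were simply scattered at different abundances, we could still get these numbers. A 50 µm circle would instead pick out tiny nests and might narrow the gaps. That would matter for a claim about clustering, but we are asking about peak local load, and millimetre scale is a sensible place to measure it. The circle will sometimes overhang the core, and bigger cores offer more chances of a high maximum, but comparable cores are very unlikely to produce threefold to twelvefold differences that way.

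What else gives the signal? Normal plasma cells also carry CD138, so even marrow without a clone would return a count, perhaps in the low hundreds as a rough estimate. That could be a sizeable part of the MGUS value, but it cannot explain thousands of extra cells. If anything, a shared background compresses the ratios.

We could therefore conclude that peak plasma cell load within a 1 mm radius differs by stage, with the highest median in myeloma, an intermediate one in smouldering disease and the lowest in MGUS. Kruskal-Wallis establishes an overall difference, so we would use Dunn's comparisons before claiming that each pair differs. The ordering fits the known rise in marrow burden, which partly defines these stages. It does not show tighter clustering independent of burden, and the overlap means that the count alone would not stage every patient.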